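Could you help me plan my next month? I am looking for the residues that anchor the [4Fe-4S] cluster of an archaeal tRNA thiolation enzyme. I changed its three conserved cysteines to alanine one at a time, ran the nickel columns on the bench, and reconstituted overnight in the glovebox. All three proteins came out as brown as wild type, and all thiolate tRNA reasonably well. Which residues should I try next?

Stay with those three cysteines. Excess iron and sulfide in a glovebox may refill a site that has lost a ligand, leaving normal color and over half the activity. Your observations therefore exclude none of them.

First, prepare the singles again alongside wild type, giving each the same time in air, and scan them before adding any iron. Divide each variant's A410/A280 by the wild-type ratio. Then reconstitute identically, desalt and rescan at equal concentrations. A value that starts well below one and climbs toward one reveals a defect that reconstitution concealed.

Meanwhile, build the three doubles and the triple, and put them through the same procedure. The reconstituted triple is your candidate negative control and estimates background absorbance. Assay equal protein amounts in the linear range, replicating enough to detect a 30% drop. Look for activity to decline with each additional substitution.

This behavior is documented in few proteins, so verify your interpretation. Check folding by circular dichroism, and establish cluster type with EPR and iron and sulfide measurements.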